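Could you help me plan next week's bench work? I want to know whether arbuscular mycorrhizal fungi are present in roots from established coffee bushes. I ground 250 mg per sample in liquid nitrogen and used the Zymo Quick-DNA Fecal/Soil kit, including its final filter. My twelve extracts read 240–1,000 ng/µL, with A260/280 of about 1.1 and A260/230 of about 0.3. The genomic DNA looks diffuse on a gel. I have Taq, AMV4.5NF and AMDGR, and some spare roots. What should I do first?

Most people would re-extract on seeing those numbers, but that would probably replace usable DNA. Your kit removes inhibitors, and whatever still absorbs ultraviolet light may be harmless after dilution. A short, multicopy target also tolerates fragmented, scarce template. I expect bands, so run the PCR first.

1. Divide each reading by 20 to get its dilution factor, which gives you 12- to 50-fold. The resulting 20 ng/µL is nominal and probably an overestimate, but it is usually enough to start with.
2. Add 2 µL to a 25 µL Taq reaction containing 1 µM of each primer.
3. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. Keep every extract that gives a distinct band near 300 bp while the no-template control stays empty. Faint, much smaller products are probably primer dimers.
5. Retest any failure with more and less template, and spike it with amplifiable DNA to check for inhibition.

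Experience with such extracts is narrow and covers only band detection in colonised roots. Sequence a product to confirm its identity.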